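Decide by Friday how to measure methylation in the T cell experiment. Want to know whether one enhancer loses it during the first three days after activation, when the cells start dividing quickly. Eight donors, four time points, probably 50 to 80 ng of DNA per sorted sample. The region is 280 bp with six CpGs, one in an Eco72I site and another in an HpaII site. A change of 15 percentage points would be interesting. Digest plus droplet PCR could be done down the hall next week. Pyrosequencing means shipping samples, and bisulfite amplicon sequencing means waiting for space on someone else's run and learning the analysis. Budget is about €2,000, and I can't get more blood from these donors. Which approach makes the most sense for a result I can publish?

I'd ship the samples for bisulfite pyrosequencing. It typically resolves differences of about five percentage points at individual CpGs and needs little analysis. Digests cover only two of your six sites, and dividing cells contain hemimethylated DNA. That can resist HpaII, hiding early loss, while Eco72I cuts it partly, so you would need to calibrate with hemimethylated controls to interpret the uncut fraction.

1. Get a quote before Friday for 32 samples plus controls. Your budget is plausible, but 280 bp may need two amplicons and several sequencing primers.
2. Validate on spare DNA at the same input, using 0, 25, 50, 75 and 100% methylated standards to reveal PCR bias.
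3. Convert about 40 ng per sample with a low-input kit and reserve the rest. Run duplicate PCRs with a conversion control, keeping each donor's time points together.
4. Specify mean methylation across the region as your primary outcome, and analyse changes within donors.

Choose amplicon sequencing instead if the quote is too high, the assays can't cover the CpGs, or you need patterns on individual molecules. Droplet PCR with HpaII is best kept as an independent check on leftovers.

Bisulfite reads hydroxymethylcytosine as methylated, so a flat result won't exclude early TET activity. If you haven't activated the cells yet, add a division-tracking dye, because reviewers will ask whether any loss simply follows proliferation.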